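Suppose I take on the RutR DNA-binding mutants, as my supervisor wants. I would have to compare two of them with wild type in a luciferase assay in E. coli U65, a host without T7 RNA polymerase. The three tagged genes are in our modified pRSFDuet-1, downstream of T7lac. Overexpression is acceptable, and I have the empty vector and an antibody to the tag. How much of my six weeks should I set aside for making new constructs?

Possibly none. Although T7lac looks useless in U65, this plasmid delivers wild-type RutR there above the native amount, adjustable with IPTG.

I will begin with an immunoblot of all three constructs at 0, 3, 10, 100 and 1000 µM IPTG, collected at OD600 0.6. Empty vector goes on the same gel, and total protein is my loading reference. If one construct runs low, it stays at 1 mM while I try the stronger at 0, 3, 5, 10 and 15 µM. Luciferase readings will come from matching doses, each with an empty-vector control, so that less protein cannot pass for less activity.

My supervisor will ask, "How far can we trust that, and what if it doesn't work?"

It is dependable for wild type and the position 52 acetyl-lysine variant, but my mutants must earn their place on the blot. Some N-terminal variants are undetectable in this system. If mine are, I will try BL21 (DE3), which makes those variants. If they are visible but cannot be matched, I will subclone.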